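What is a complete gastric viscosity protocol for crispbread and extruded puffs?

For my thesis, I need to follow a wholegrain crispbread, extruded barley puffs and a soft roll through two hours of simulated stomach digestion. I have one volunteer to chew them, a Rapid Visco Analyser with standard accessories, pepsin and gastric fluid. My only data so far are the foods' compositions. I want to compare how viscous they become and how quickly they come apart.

Best answer: A chewed bolus is cohesive, and it needs a stationary obstacle to break against. In a smooth cup the paddle can sweep it along whole, delaying breakdown and giving unrepresentative readings. The first step therefore matters most.

1. Install three plastic baffles, 1 × 1 × 50 mm each, vertically on the inner wall and 120° apart. Minimum clearance falls from 1.9 mm to about 1 mm. Use the standard paddle, as cutting it down probably worsens the dragging. Check that it rotates freely and that the baffles hold in warm acid.
2. Let chewing and salivation settle by discarding the volunteer's first three boluses.
3. Determine bolus dry matter for every food. The grams of bolus needed equal 3.1 divided by the dry matter fraction, so a fraction of 0.40 calls for 7.75 g.
4. Add water to 25% solids. Dilute 1:1 with gastric fluid, including pepsin and enough acid for pH 3, to give about 25 ml at 12.5% solids.
5. Programme 120 minutes at 37 °C and 120 rpm, recording each second from the outset.
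6. Pilot each food and look for a lump on the paddle, which a smooth trace cannot rule out. Watch for hard particles jamming. The settings have had little validation, so adjust baffles or speed if needed, then keep them fixed.
7. Run triplicates in random order.
8. Neutralise with bicarbonate and wet-sieve the same day, on meshes from about 3 mm to 0.25 mm, to confirm breakdown independently.

Use the final baseline to compare apparent viscosities, remembering that the altered geometry makes them relative. Separately, note when spikes stop in the raw trace. They probably arise when fragments above roughly 2 mm catch at a baffle. Allow about 20 minutes for easily dispersed bread and up to about 90 for cohesive crispbread. Spikes neither size nor count fragments, and neither measure alone predicts glucose release.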